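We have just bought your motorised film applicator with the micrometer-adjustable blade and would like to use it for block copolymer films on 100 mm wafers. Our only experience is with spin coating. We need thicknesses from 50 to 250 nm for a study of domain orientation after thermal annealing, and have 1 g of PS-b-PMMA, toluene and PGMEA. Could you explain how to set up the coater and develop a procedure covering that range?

Start with toluene at room temperature, using concentration for coarse thickness control and speed for fine adjustment. Make 2 mL each at 1.5, 3 and 5 wt% (about 170 mg altogether) and filter through 0.2 µm PTFE.

With the coater level in a fume hood, secure a scrap wafer, zero both blade ends against it and set a 150 µm gap. Pipette about 150 µL along the blade and coat immediately. Try 5, 10, 20 and 40 mm/s, mapping thickness by ellipsometry. Unlike spinning, faster gives thicker films here. If toluene streaks, recalibrate with PGMEA, which levels better but dries slowly.

Coat your study wafers in one pass, even at 250 nm. Two coats can anneal to a different orientation from one of equal thickness, probably because each layer starts ordering before they merge. Exclude the first and last 15 mm. Keep solvent and drying conditions fixed, since both can also affect orientation after annealing.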